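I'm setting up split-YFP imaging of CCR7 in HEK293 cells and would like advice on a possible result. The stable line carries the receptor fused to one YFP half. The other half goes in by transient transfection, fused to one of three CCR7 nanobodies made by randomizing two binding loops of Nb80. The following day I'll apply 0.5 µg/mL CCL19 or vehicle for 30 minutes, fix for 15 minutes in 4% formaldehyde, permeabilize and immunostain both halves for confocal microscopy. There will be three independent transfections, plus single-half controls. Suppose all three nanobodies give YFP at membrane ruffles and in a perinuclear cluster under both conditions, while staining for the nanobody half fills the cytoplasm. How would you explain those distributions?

The two signals report different populations. Immunostaining detects all of the nanobody fusion, whereas YFP appears only where it has joined a receptor fusion. As rough estimates, a stable line carries 100,000 to a million receptors per cell, equivalent to 0.1–1 µM, while transient expression can supply several to tens of micromolar nanobody. Receptor therefore runs out first, leaving most nanobody free and non-fluorescent.

Timing matters as well. CCL19 at about 55 nM should occupy much of the surface receptor, but YFP maturation takes tens of minutes to hours and assembly is essentially irreversible. A 30-minute treatment adds little to a day's accumulated signal, so similar images cannot show that binding is indifferent to activation. At these concentrations, the halves can also assemble without specific nanobody recognition. That would give the same locations, so a binding claim needs an irrelevant nanobody and an unrelated receptor at matched expression.

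A tethered nanobody might obstruct G-protein or arrestin coupling, especially as Nb80 binds the cytoplasmic face of its original receptor. This could blunt redistribution after CCL19, but it is unnecessary to explain either pool, since both exist with vehicle and ordinary trafficking supplies them. It would matter only for a claim about normal signalling or internalization.

The distributions are best explained by YFP marking where tagged CCR7 resides, against an excess of soluble nanobody. Ruffles contain surface receptor and look especially bright because the membrane is folded. The perinuclear cluster most likely represents receptor in the Golgi and recycling endosomes, while the diffuse stain is unpaired nanobody. Most fluorescent complexes formed before ligand was added, so they do not locate active receptor. The receptor-half stain should overlap both YFP pools, and Golgi and transferrin-receptor markers would identify the cluster.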